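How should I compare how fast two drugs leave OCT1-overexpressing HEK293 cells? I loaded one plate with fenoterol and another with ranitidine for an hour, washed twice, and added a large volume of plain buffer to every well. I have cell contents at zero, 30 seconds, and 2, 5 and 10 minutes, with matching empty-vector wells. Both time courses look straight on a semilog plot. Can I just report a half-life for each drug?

Most people would start by fitting a single exponential, and that is right for your data. Regress ln(amount remaining/amount at zero) on time, take k as the negative of the slope, and report the half-life as 0.693/k. Fit each independent experiment separately to get the uncertainty. Treat the empty-vector wells the same way, provided they loaded enough to quantify, so readers can see how fast each drug leaves without OCT1.

You would need more care if a second OCT1 substrate were present during the efflux period. An added substrate can slow export, possibly by entering the cells and blocking the transporter from inside. It can roughly double retention within two minutes, even far below its uptake Km and without inhibiting probe uptake. A half-life measured that way describes the pair of drugs.

Your drugs were on separate plates and left into plain buffer, so no cell ever met a second substrate. The large volume also limits reuptake. Go ahead and compare the two half-lives.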